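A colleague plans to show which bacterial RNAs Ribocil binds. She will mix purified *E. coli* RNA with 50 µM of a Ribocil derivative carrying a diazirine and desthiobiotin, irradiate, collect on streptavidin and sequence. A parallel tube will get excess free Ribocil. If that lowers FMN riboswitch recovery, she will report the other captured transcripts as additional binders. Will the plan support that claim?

It will not. A probe that already carries desthiobiotin can capture substantial unrelated RNA without any help from Ribocil, while its riboswitch signal still competes normally. Competition at the target therefore cannot vouch for the other transcripts.

She should crosslink with a diazirine-alkyne probe, precipitate, click on desthiobiotin azide, and precipitate again before capture. In this system, that whole workflow gives two- to threefold better selectivity by RT-qPCR. Some background remains, so she should process a matched ligand-free probe at the same concentration and call candidates against it.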